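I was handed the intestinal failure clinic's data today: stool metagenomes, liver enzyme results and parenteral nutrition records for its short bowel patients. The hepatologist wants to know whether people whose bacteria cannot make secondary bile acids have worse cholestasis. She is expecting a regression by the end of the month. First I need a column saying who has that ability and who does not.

If I mislabel nonproducers, I could erase the association. I cannot count bai genes, since baiA, baiB, baiCD, baiF and baiH can all turn up with barely any secondary bile acids. I will fill the column from baiE, noting baiG and baiI as reassuring but optional.

My zeros need diverse references, especially uncultured Oscillospiraceae. Just easing the cutoff could bring in stray baiE-like genes from outside complete operons. Support for this marker is still slim, so I will request fecal bile acids on some patients before fitting anything.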